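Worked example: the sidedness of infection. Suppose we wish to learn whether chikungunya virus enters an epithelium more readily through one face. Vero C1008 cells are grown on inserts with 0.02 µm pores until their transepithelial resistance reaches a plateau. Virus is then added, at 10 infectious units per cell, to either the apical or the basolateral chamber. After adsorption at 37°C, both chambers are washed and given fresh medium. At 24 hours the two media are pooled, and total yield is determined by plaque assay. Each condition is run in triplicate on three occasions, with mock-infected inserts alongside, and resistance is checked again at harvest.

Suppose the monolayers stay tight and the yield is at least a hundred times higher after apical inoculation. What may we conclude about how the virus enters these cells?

I start by asking whether the two faces of the cells actually receive the same dose. Both chambers get 10 infectious units per cell, but apical virus lands directly on the cells, whereas basolateral virus must first cross the insert. The pores are 0.02 µm, or 20 nm, across, and a chikungunya virion is roughly 65 to 70 nm. The particle is about three times wider than the hole. With larger pores I would worry about a modest loss to diffusion and adsorption, but here I expect essentially complete exclusion, which is easily enough to produce a hundredfold difference.

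Do the controls help me? Stable resistance shows that the monolayer restricts ion flow, but ions pass through pores that virions cannot. Mock inserts say nothing about delivery. Pooling the media is meant to cancel any preference in the direction of release, although virus shed basally would also be trapped above the filter, and pooling cannot correct an unequal input. If the cells were equally susceptible on both faces, or even more susceptible basolaterally, I would still expect this result. Any small yield after basolateral inoculation could be leftover inoculum or passage through a rare defect.

I can conclude only that these cells can be infected from the apical side. I cannot conclude that entry is preferentially apical, because the basolateral face was never effectively exposed. I would repeat the comparison on inserts with much larger pores, such as 0.4 to 3 µm, first titrating how much virus crosses a cell-free insert during the adsorption period and confirming that the cells still form a single tight layer. I would then compare the faces at matched delivered doses, preferably by counting infected cells within the first replication cycle, so that release and secondary spread do not blur the measure of entry.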